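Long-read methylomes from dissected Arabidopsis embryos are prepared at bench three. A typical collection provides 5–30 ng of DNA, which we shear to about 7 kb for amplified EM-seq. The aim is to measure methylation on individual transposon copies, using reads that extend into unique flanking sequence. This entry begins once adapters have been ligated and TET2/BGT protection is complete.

1. Bead-purify into 6.6 µL, concentrating the entire eluate if necessary. This leaves room for formamide without wasting DNA.
2. **Mix in 13.4 µL formamide (about 67%) and heat for 10 minutes at 80 °C.** Formamide lets strands separate with less heat. The customary 20% at 85 °C yields less library, probably because more long strands break, and extra PCR cannot replace them.
3. Chill immediately to limit reannealing.
4. Assemble the 100 µL deamination in that tube and incubate. APOBEC works with this much formamide, making a cleanup unnecessary.
5. Purify and amplify with KOD One, which copies long templates containing uracil.
6. Use 0.82–0.9 volumes of ProNex beads to discard short products.
7. Measure conversion on an unmethylated spike-in, because plants have real non-CpG methylation.

These settings have had little testing across species. With a new tissue or kit, split one sample between both denaturations, amplify equally, and compare duplication and coverage at the same depth.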